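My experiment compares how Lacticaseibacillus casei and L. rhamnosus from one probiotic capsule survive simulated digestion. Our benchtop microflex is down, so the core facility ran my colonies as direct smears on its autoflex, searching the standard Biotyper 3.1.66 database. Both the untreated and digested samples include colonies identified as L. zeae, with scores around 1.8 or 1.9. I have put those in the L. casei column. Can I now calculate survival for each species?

Take them out of that column first, since they probably belong to L. rhamnosus. You changed spectrometers but kept the direct smears and the library with which L. rhamnosus often appears as L. zeae at 1.7 to 2.0. Having thirteen references, against one for L. casei, does not protect it. Your grouping could therefore distort both survival estimates.

Look over the match rankings and repeat the weak spots with 70% formic acid. Then screen the doubtful colonies from both treatments by L. rhamnosus PCR. Require a product from known L. rhamnosus and none from L. zeae, L. casei or L. paracasei. Back up positives with a second, independent assay. Where the DNA is amplifiable but the test is negative, move to L. casei and L. paracasei assays, and sequence housekeeping genes if needed. Experience with this error is limited, so these tests also check that it applies on your instrument.

Finally, multiply each total viable count by the confirmed species fraction, and divide the digested value by the untreated value.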